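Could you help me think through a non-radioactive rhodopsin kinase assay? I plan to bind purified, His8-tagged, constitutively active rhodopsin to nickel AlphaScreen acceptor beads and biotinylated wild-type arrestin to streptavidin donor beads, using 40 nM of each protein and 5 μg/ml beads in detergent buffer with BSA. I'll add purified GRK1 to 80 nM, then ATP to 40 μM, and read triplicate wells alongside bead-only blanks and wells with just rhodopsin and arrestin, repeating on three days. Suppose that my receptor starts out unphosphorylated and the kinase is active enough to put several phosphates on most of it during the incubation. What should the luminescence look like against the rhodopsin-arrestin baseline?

The signal depends on arrestin binding rhodopsin and bringing a donor bead within roughly 200 nm of an acceptor. Wild-type visual arrestin binds tightly when the receptor is both active and phosphorylated. Your constitutively active receptor supplies only the first condition at the outset, so the rhodopsin-arrestin wells should give a modest signal. It also recruits and activates GRK1, and about three phosphates on its tail are enough to trigger tight arrestin binding. With 40 nM of each partner, that gain in affinity should produce many more bead pairs.

GRK1 and arrestin use overlapping surfaces on the receptor, so could the kinase block the interaction you want to measure? It would have to occupy most of the receptor persistently. However, GRK1 binds transiently and is present at only twice the arrestin concentration, while phosphorylation strongly favours arrestin, which also benefits from multivalent contact between beads. Competition might trim the signal, but it should not cancel the increase. ATP is in thousandfold excess over receptor, so it will not run out.

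Wells with GRK1 and ATP should therefore be clearly brighter than the rhodopsin-arrestin baseline, plausibly by severalfold as a rough estimate, with bead-only blanks lowest. Absolute counts will vary between days, but each day should show the same rise over its own baseline, reflecting phosphorylation-dependent arrestin recruitment.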